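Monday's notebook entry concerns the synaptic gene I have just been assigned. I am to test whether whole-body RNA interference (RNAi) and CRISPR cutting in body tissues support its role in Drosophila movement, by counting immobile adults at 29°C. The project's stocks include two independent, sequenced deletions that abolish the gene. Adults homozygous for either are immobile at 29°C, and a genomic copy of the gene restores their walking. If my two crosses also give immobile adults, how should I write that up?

I should report the matching crosses as support for the gene's role in movement, and run the experiment as planned.

I would hesitate if those crosses were the entire case. With Drosophila pkm, strong RNAi and cutting in body tissues both leave adults stuck in the food, while flies that inherit a disabled gene have no such trouble. Two reagents can therefore agree about a gene that the animal can do without.

Here, though, inherited loss already causes the very defect I am scoring, at the temperature I will use. The deletions are independent and sequenced, and putting the gene back restores walking. The requirement rests on that evidence, whatever else my reagents do, and there is no mismatch to explain.

I will set up both crosses at 29°C with the usual controls carrying only the expression driver. I will invert the vials before emergence so that I can count every immobile adult. If both crosses show the defect, I will present them beside the deletion and rescue data as supporting evidence.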